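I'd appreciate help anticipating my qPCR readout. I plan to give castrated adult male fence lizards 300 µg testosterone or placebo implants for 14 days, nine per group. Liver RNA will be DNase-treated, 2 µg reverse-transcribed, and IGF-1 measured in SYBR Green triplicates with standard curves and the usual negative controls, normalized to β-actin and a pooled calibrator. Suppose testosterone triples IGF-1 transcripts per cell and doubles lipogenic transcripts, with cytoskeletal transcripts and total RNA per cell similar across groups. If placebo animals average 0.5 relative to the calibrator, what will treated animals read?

Treated animals should read about 1.5 relative to the calibrator, three times the placebo value of 0.5.

Because total RNA per cell is similar, 2 µg represents about the same number of cells in each group, so treated samples will contain three times as much IGF-1 template. At close to 100% efficiency, their IGF-1 signal will cross threshold about 1.6 cycles earlier.

Normalization would distort this if testosterone also changed β-actin. A doubling of the reference, for example, would pull the reading down to 0.75. But β-actin is a cytoskeletal transcript, and you have specified that those are similar across groups, so the denominator stays steady. The doubled lipogenic transcripts don't enter the calculation, and with total RNA unchanged, they don't dilute either measured gene.

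The pooled calibrator divides every sample by the same value, which preserves the threefold difference and gives 0.5 × 3 = 1.5.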